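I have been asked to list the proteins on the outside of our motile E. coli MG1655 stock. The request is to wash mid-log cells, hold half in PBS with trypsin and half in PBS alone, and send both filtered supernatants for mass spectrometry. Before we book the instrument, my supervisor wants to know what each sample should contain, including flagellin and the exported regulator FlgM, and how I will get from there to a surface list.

My first thought is that secretion happens in both tubes and cancels out. But washed cells held briefly in PBS may yield almost no detectable exported protein unless trypsin is present. I should therefore predict FlgM alongside flagellin in the treated tube, and little or none in the control. Plain subtraction would put a soluble protein on my surface list.

Here is what the job needs.

1. I will start with 2 µg/mL trypsin for 15 minutes at 37°C, running the control alongside.
2. I will remove the cells and digest both supernatants with fresh trypsin for about 20 hours. That makes incomplete digestion an unlikely reason for a blank control, although FlgM may still be missing from it.
3. Before comparing tubes, I will classify every hit as surface-anchored, secreted or cytoplasmic. This matters most. Secreted proteins found only with trypsin will be reported as showing protease-dependent recovery, which does not establish surface location.
4. I will judge lysis in each sample from ribosomal proteins and elongation factor Tu, and see whether FlgM follows them. If it does not, lysis is a poor explanation.
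5. If we need the cause, I can spike intact protein into a control before cell removal to measure handling losses, use inactivated trypsin to ask whether cleavage is required, and immunoblot pellets and supernatants to follow release. These checks are still untried for this effect.

Damaged flagella might export more, trypsin might free cell-associated protein, or peptides might survive cell removal and filtration better than whole proteins. I cannot choose among these yet. Nor will I call a region buried because it gives no peptides, since an exposed fold may resist cutting.

The evidence is thin and comes from Salmonella, so my prediction rests on similar export machinery and needs checking in our own replicates. I will claim no fold change, new synthesis or zero secretion in the control.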